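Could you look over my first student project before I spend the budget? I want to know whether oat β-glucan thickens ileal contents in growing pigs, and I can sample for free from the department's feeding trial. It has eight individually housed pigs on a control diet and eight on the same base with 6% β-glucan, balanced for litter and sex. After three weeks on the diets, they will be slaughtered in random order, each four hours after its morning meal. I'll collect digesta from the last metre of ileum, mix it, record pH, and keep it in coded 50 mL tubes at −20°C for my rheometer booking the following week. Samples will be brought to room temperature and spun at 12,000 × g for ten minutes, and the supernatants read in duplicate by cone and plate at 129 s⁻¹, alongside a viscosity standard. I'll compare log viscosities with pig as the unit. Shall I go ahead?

The animal side is well arranged. Individual housing makes the pig the right unit, the fixed interval after feeding limits variation in gut contents, and eight per group should reveal a large effect on log viscosity. A single shear rate will not describe a shear-thinning fluid fully, but it gives a fair comparison. Spinning out the particles means you are measuring the liquid phase, which is reasonable for a soluble fibre.

My concern is freezing before that spin. The supernatant method was designed around fresh digesta, where whatever thickens the liquid is still dissolved when it enters the centrifuge. As a 50 mL tube slowly freezes, β-glucan becomes concentrated between the ice crystals, where its chains can associate into aggregates or a weak gel. Chains shortened by passage through the gut are particularly prone to this, and warming to room temperature may not redissolve them. At 12,000 × g you could then pellet the very material you want to measure. Microbial enzymes may cut the remainder further during thawing.

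I cannot predict how large the loss would be after a week, but it would fall mainly on the β-glucan group and could make a real effect look small or absent. Your duplicates would still agree and the viscosity standard would still read correctly, so nothing would warn you. Freezing the supernatant instead leaves it open to the same gelling, while heating it back into solution could alter the proteins and starch.

Go ahead once you have moved the rheometer booking to the slaughter day, or borrowed a cone and plate viscometer for it. Spin each sample promptly after collection and read it unfrozen, at the same temperature and after a similar delay for every pig. The rest of the design can stay as it is.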